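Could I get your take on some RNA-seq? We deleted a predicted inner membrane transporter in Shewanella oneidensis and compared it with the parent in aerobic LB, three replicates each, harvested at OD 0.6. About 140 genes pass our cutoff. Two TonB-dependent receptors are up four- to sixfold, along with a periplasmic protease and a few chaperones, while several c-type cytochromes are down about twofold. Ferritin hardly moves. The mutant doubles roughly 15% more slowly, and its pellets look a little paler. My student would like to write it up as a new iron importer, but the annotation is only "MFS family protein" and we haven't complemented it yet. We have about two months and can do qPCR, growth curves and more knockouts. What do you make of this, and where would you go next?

I wouldn't call it an iron importer yet. My best bet is envelope stress, given the protease and chaperones, with secondary effects on iron or heme. Two receptors are thin evidence, since many TonB-dependent receptors carry other substrates. The pale pellets fit reduced cytochrome c, but that could reflect iron shortage, faulty maturation or better oxygenation in a slower culture. Flat ferritin says little either way.

Start complementation now, with a low-copy plasmid and empty-vector controls. Meanwhile, check your reads for polar effects on neighboring genes and for coordinated changes in the Fur regulon, especially pubABC, feoAB and the heme uptake genes, and in the RpoE regulon.

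Next, grow both strains in LB alone, with 50 µM FeSO4, and with 50 to 200 µM dipyridyl. Keep flask volumes and shaking identical, and run qPCR on both receptors, pubA, the protease and cymA at around OD 0.3, when oxygen is less limiting. Chelator sensitivity plus iron rescue would support an iron defect. Persistent protease induction and SDS sensitivity would favor an envelope problem.

If iron rescues, spend month two on double mutants with feoB and pubA, since redundancy can hide an uptake defect. If complementation fails, sequence the genome. Claiming import will ultimately take an uptake assay, but a complemented mutant with altered iron homeostasis is a realistic two-month story.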